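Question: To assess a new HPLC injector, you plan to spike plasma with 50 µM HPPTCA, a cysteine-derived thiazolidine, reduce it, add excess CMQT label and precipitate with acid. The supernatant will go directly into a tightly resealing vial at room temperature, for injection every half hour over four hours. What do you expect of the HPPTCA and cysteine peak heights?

Model answer: Evaporation is the usual worry, but the vial reseals. More important, repeated injections are replicates only if the contents stay constant, and this vial holds unused reagent. Reactions can outlast a treatment expected to end them, steadily converting starting material into product. Worm RNA, for example, fragments in warm detergent and protease, probably because nucleases remain active for a while.

Here the product is labelled HPPTCA, so its peak will climb from almost nothing, making a sound injector look imprecise.

CMQT labels HPPTCA slowly after acidification, probably as its ring opens, and reaches a stable plateau at about five hours. Cysteine, labelled within minutes, will stay nearly constant. To test the injector with HPPTCA, hold the acidified mixture for five hours at room temperature, with its CMQT, then centrifuge and begin the series.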